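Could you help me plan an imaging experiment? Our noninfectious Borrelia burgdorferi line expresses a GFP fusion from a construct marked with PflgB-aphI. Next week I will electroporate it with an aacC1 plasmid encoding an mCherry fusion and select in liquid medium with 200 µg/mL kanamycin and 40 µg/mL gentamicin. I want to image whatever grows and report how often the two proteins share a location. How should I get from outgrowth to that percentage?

Change the selection first, or your denominator may include cells that never received mCherry. PflgB-aphI can lift gentamicin's minimum inhibitory concentration (MIC) roughly fourfold, from 20 to 80 µg/mL, so your GFP parent may grow at 40.

Before electroporating, test that parent and an aacC1 strain in twofold gentamicin dilutions. Keep your kanamycin dose and use at least 80 µg/mL gentamicin, meeting or exceeding the parent's MIC while staying well below the resistant strain's. Score colocalization once a matched no-DNA culture has stayed negative and PCR confirms the plasmid.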